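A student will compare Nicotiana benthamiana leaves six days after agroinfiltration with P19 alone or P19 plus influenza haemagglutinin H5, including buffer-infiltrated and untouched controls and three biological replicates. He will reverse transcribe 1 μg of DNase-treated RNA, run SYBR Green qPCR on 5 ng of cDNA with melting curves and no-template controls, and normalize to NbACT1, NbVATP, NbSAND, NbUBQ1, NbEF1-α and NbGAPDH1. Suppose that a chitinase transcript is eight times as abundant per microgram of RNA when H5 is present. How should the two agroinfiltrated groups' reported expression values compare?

Consider what a mesophyll cell goes through. In the first minutes its air spaces flood, and over the next hours the water clears and it detects bacteria. Within a couple of days it is making P19. All of that is shared by your two agroinfiltrated groups. Only the H5 cell then spends days pushing a foreign membrane protein through its secretory pathway, and by day six it is mounting a stronger stress and defence response. That state is sustained, so a brief wait between cutting and freezing will not erase it.

Such a cell could also adjust its housekeeping transcripts. GAPDH might follow metabolic changes, ubiquitin protein turnover, and actin cytoskeletal remodelling. However, your student is using six genes from different processes, and their geometric mean dampens individual shifts. A fourfold change in one moves the normaliser only about 1.26-fold. Erasing the chitinase difference would take an average eightfold rise across all six, and even a twofold error would need a substantial shared shift. Modest drift is much more likely, and the flooding and bacterial effects largely cancel in this comparison.

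If the cell has gone on to die, its RNA will be degrading, which could affect transcripts unequally. That mainly matters in collapsed tissue, and he should avoid it when sampling and check RNA integrity. Because he loads equal RNA, he can also inspect the raw reference Cq values for a shared shift between groups, which a stability ranking alone could miss.

He should report roughly eightfold higher normalised chitinase expression with P19 plus H5 than with P19 alone, corresponding to a ΔΔCq of about minus three at near-perfect efficiency. If he scales everything to untouched or buffer-infiltrated leaves, both groups may be elevated by the response to Agrobacterium, but the ratio between them should still be about eight.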